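To learn whether the protein LC3 needs a lipid anchor to reach membranes, cell biologists watch a fluorescent mutant that cannot receive one. In normal cells it may stay diffuse. In cells unable to anchor any LC3, the same stimulus can send it to membranes, possibly because its anchored rival is gone. So a molecule may be perfectly able to bind and still lose its seat to another.

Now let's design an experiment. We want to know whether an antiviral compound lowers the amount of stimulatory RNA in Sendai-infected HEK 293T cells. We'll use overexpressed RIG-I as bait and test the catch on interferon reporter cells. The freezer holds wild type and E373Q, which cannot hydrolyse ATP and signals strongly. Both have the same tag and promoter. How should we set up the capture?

Ask yourselves who else wants the seats. They are RIG-I molecules this time, and viral RNA is in the position of that fluorescent mutant, facing a resident rival. The cell is packed with host RNA, and hydrolysis is how RIG-I gets off it. Without that exit, the seats probably stay taken. Strong signalling is no comfort, because the mutant responds to host RNA that your reporter cells ignore. Treated and untreated samples would both look blank, and you could miss a working compound.

Here is the fact you need: RNA caught by E373Q in these cells is essentially non-stimulatory. You get about three times as much, but you should not expect even a third of the potency. So use wild type for both compound and vehicle, each with an irrelevant-protein control. Start near 250 ng per well of a 24-well plate, read activity against dilutions of the vehicle sample, and multiply by relative RNA yield per recovered protein.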